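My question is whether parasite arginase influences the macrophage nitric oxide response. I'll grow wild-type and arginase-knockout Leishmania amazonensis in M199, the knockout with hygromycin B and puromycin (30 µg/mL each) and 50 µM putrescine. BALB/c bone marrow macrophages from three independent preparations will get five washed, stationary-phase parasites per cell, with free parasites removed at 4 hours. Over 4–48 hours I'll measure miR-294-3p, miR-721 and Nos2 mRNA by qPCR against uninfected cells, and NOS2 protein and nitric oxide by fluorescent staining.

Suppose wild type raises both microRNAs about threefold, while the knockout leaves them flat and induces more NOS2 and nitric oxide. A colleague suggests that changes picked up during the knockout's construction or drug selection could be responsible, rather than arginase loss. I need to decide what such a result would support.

Your colleague's alternative requires a second change in the line that alters both microRNAs, NOS2 and nitric oxide. The most credible version is reduced infectivity after cloning and passage, since Leishmania readily changes chromosome copy number and can lose virulence in culture. Your qPCR averages over all macrophages, so poor uptake could flatten a threefold rise even if arginase were irrelevant. However, that alone should make the cultures resemble uninfected cells, whereas yours make more NOS2 than with wild type. An unrelated change that actively stimulates macrophages is possible, but arginase loss is the more economical explanation, because it directly alters the use of arginine, the substrate for NOS2. Counting infected cells and parasites per cell at 4 hours will check uptake.

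Drug carryover is a weaker candidate. Washing should dilute the antibiotics by roughly a thousandfold or more, to tens of nanograms per millilitre at most, with putrescine falling likewise. Traces of translation inhibitors are an unlikely cause of increased NOS2 protein.

I would also consider what the nitric oxide stain sees. DAF-type dyes respond to oxidation products of nitric oxide, whatever their source, and are affected by dye loading and oxidants, so parasites could contribute some fluorescence. If the host response were unchanged, though, you would see extra dye signal without extra mouse NOS2. A matching rise in the protein, particularly with mouse Nos2 mRNA, makes that explanation insufficient.

The result would support parasite arginase favouring induction of these microRNAs and restraining the macrophage NOS2 and nitric oxide response, possibly indirectly through parasite fitness. An add-back line with correctly targeted glycosomal arginase is the direct way to settle your colleague's point, and I would expect it to shift the response back towards wild type. Claiming that the microRNAs themselves suppress NOS2 would require inhibiting them during wild-type infection.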